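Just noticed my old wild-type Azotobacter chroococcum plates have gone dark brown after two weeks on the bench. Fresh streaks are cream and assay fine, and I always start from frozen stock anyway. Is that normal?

Yes, that's normal. Azotobacter chroococcum characteristically turns brown to nearly black as it ages because it makes melanin, and the colour is one of the classic features used to identify the species. Two weeks in air at room temperature is plenty of time for it to develop. Older cultures also form cysts, so the colonies may look drier or more wrinkled than they did at first.

Cream colonies on fresh streaks, normal assay results and starting each time from frozen stock are just what you want, so there is nothing to change or test. The depth of colour can vary between batches of plates, since it depends on aeration and medium composition, including traces of copper.

Keep inoculating from young plates, usually two to four days old at 28 to 30 °C, because aged, encysted cells give a longer and less predictable lag. The brown plates can go out with your usual biological waste.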